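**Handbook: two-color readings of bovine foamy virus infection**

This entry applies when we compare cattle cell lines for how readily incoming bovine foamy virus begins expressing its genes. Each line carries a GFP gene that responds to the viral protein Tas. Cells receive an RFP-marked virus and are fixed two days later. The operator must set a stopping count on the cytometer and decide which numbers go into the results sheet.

1. Confirm that RFP has a constitutive promoter, because Tas-linked RFP hides silent or defective infections.
2. Assume a tenth of red cells will be green, even in permissive lines. Tas starts weakly, so half is optimistic.
3. Pilot the red fraction f and green share p, because that estimate comes from one human cell system.
4. Collect k/(f × p) cells per condition for k double positives, since 400 gives about 5% relative error.
5. Record titer and share. Inhibiting Tas expression mainly lowers share with constitutive RFP, but titer with linked RFP.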